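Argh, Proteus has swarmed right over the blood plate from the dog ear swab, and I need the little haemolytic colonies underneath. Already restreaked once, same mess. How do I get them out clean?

Restreak onto Columbia CNA blood agar or phenylethyl alcohol (PEA) blood agar, as Proteus will keep swarming on plain blood. Small haemolytic colonies from a dog's ear are most likely Streptococcus canis or Staphylococcus pseudintermedius, and both grow on these while Proteus is held back. CNA is my first choice because haemolysis is unreliable on PEA.

Touch just the top of a colony with a straight wire, streak for singles on a well-dried plate, and incubate at 35 to 37°C, in CO2 if you have it. Plate the original swab too, and check at 24 and 48 hours.

If you have neither medium, these also work:

- CLED stops swarming because it is low in electrolytes. Proteus still grows, but as separate colonies you can pick between. Streps will be tiny, and you won't see haemolysis.
- Blood agar made with 3 to 4% agar greatly slows the swarm, and is useful if you pour your own.
- Mannitol salt agar is good for a staph, but will lose S. canis. Pick pink colonies as well as yellow, since S. pseudintermedius ferments mannitol slowly or not at all.
- With only ordinary blood agar, dry it for 30 minutes with the lid ajar, streak thinly and pick as soon as colonies appear. An aztreonam disc on the inoculum can clear a patch of Proteus while leaving Gram-positives growing.

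Gram stain a colony before choosing, looking for cocci among the Proteus rods. If you see only Gram-negative rods, your target could be Pseudomonas or haemolytic E. coli, which CNA would suppress, so use MacConkey as well.

Once you have singles, pass one onto plain blood agar before identification or sensitivities, because Proteus can survive unseen on selective plates. If there's no swarm overnight and only one colony type, it's clean. Keep the Proteus as well, since it may be contributing to the otitis and need its own sensitivities.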